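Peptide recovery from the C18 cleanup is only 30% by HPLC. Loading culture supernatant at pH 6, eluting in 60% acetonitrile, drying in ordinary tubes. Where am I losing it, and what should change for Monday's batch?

My first suspect is poor binding at pH 6, followed by peptide sticking to the tubes during drying. A small or polar peptide is more likely to be in the flow-through, while a hydrophobic one is more likely to be on the plastic or still on the cartridge. You can address all three on Monday.

Acidify the supernatant to pH 2 to 3 with TFA, usually 0.1 to 0.5% final, checking with paper because medium is buffered. Spin out any precipitate. Condition the cartridge with methanol or acetonitrile, equilibrate with 0.1% TFA, and keep the bed wet. Load at about 1 mL/min or slower, and wash with 0.1% TFA containing little or no acetonitrile. Silica C18 holds only a few percent of its bed weight, and medium components compete, so use a larger cartridge if there is serum or rich broth.

Elute twice with 60% acetonitrile containing 0.1% TFA, then once with 80%, collected separately. Use low-binding polypropylene tubes and stop evaporating just short of dryness. Redissolve in as much acetonitrile as your HPLC method tolerates, typically 5 to 20% with 0.1% TFA, vortexing and sonicating briefly.

Before committing the batch, spike a known amount into blank medium and run the flow-through, wash, each eluate and a dried, redissolved portion of eluate. Dilute the eluates with aqueous TFA before injection so the peaks aren't distorted. If you only have time for one comparison, run eluate before and after drying, which separates cartridge losses from tube losses.

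If peptide still flows through, switch to a polymeric sorbent such as HLB, or mixed-mode cation exchange for a basic peptide. If it needs the 80% step, elute stronger or use C8. If it appears nowhere, check the acid pellet and suspect proteases, especially if new peaks appear, and chill and acidify straight after harvest. Keep Monday's flow-through frozen until you have the result, since you can always extract it again.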